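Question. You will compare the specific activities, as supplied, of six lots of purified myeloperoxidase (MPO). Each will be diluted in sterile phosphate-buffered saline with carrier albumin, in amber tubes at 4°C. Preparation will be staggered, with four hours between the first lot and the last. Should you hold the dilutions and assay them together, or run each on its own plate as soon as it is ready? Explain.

Model answer. Dilute protein can stick to tube walls, but the carrier albumin takes care of that.

The unequal holding times need more thought. A substance left beside something that attacks it is progressively used up, so the oldest sample looks poorest. MPO suffers this in conditioned medium, where hydrogen peroxide destroys its activity without removing its ELISA signal, and comparisons between secreting lines therefore need catalase during culture.

That damage requires a supply of peroxide, which comes from living cells or from light acting on medium. These tubes contain neither cells nor medium, and are cold and shaded. Any damage from manufacture is already part of the quality being compared.

Hold the dilutions and assay them together, which also avoids variation between plates. Measure activity and antigen in separate wells, calibrate both against one MPO standard, and divide active by total enzyme for each lot.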